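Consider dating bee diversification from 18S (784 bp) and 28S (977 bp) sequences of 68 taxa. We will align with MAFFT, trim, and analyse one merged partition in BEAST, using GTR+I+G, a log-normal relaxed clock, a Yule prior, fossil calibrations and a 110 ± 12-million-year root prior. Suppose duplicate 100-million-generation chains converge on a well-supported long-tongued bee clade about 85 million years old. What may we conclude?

Agreement between the two chains indicates that the posterior has been sampled adequately, assuming good effective sample sizes. The clade's support is also biologically sensible, since Apidae and Megachilidae share distinctive mouthparts that independently suggest common ancestry.

The choice that deserves thought is merging the genes, because 18S generally evolves more slowly than 28S. This would matter if it distorted deep branch lengths relative to shallow ones. However, the genes lie in the same ribosomal repeat and share a history, and the gamma and invariant-site terms already allow for slow and fast sites. The relaxed clock handles rate differences among lineages. Separate partitions might shift the date somewhat, but probably by less than its existing uncertainty.

That uncertainty is substantial because sequences measure only the product of rate and time, leaving the fossils and root prior to supply the scale. The root's ±12 million years is about 11%, which would correspond to roughly ±9 million years at this node if ages scaled proportionally. The proper range to report is the node's 95% highest posterior density interval, which also reflects the fossils and the limited information in at most 1,761 sites.

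We may conclude that the data support the sampled long-tongued bees as a monophyletic group whose common ancestor lived about 85 million years ago, given these calibrations. Their diversification therefore most likely began in the Late Cretaceous.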